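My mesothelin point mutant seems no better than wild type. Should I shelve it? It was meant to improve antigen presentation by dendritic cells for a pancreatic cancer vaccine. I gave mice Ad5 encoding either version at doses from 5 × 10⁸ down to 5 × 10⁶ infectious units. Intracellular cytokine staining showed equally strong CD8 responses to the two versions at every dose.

Don't shelve it yet. Even at your lowest dose, each transduced cell may make so much mesothelin that better presentation adds nothing. That explanation remains tentative, so test the pair under leaner conditions. Prime and boost mice intramuscularly with about 1.5 µg of mRNA in lipid nanoparticles, adjusted so wild type gives a detectable response well beneath Ad5's. Also compare the vectors in dendritic cells from about six human donors, measuring surface antigen and viability after 48 hours. Keep the mutant if it repeatedly wins either comparison, and shelve it if both exclude a useful advantage.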